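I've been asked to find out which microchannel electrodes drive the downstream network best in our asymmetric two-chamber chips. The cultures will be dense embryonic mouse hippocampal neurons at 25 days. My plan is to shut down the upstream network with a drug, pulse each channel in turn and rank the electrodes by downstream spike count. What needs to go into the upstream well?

Each response starts with a pulse firing axons in a channel, so those axons must stay excitable. Upstream TTX probably reaches them. Whatever the cause, it removes most downstream responses while the spontaneous rate looks fine, and I'd be ranking scraps. Glutamate antagonists suppress upstream responses and leave downstream evoked spiking nearly intact. The evidence isn't matched for age or counting method, but they remain my strongest option. I'll put 50 µM CPP plus CNQX upstream, keep the downstream fluid about 2 mm higher, and start pulsing after 20 minutes.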